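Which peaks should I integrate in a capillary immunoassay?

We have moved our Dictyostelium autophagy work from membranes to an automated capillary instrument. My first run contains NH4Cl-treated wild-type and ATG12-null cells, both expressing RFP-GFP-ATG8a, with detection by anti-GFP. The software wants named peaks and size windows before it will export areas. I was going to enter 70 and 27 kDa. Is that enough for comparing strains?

Add a window around 54 kDa. This reporter can shed ATG8a while its fluorophores remain attached to each other, leaving no detectable free GFP on either capillaries or membranes. Your windows could therefore score both strains as zero.

Export baseline-corrected areas and divide the RFP-GFP area by the sum of the RFP-GFP and full-length areas. Apparent sizes can shift in capillaries, and constructs differ, so verify that the peak also binds anti-RFP and shrinks in your null. Count a 27 kDa peak as additional product only if it appears and requires autophagy.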